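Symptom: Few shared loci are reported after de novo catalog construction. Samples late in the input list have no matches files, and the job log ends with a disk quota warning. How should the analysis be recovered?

The job almost certainly ran out of disk quota before matching finished, so the low sharing reflects missing output.

- Free space or raise the quota, checking file count limits and temporary directories too.
- Confirm that ustacks and cstacks finished in their logs, and test compressed outputs with gzip -t. Regenerate damaged sample files, and rebuild the catalog if it is incomplete or used them.
- If the catalog is sound, rerun sstacks for samples with missing or truncated matches, including the last one written. A rebuilt catalog requires rematching every sample.
- Rerun tsv2bam, gstacks and populations with the full population map.

Matched locus counts should no longer fall off late in the list. If sharing stays low, check sample depth and the populations filters.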